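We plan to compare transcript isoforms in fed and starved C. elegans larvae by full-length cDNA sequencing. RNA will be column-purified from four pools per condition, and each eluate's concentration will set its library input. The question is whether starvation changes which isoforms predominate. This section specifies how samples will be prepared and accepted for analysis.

Worms will be chilled in RNAlater on dry ice for 15 minutes, held at room temperature for 2 minutes, and bead-milled in RLT buffer before column purification. We will omit heated digestion in detergent and proteinase K, because it degrades the RNA, and broken transcripts cannot supply full-length reads. Digested worms yield about as much RNA as undigested ones, so a concentration reading would hide that damage. Concentration will therefore serve only to set input amounts. Pools will enter the isoform analysis if their RNA Quality Number is at least 8.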